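When does failing to find something show that it isn't there? In reptile blood, one primer pair meant for the parasite Hepatozoon copies related parasites more readily. An animal carrying both can give a clean sequence of the relative alone, so its Hepatozoon status needs a different test.

Likewise, bacterial genomes of extreme GC content can lose whole gene clusters when assembly starts from short reads, probably because those reads represent some regions badly. Deep coverage is no protection. In both cases, a recovery step treats sequences unequally, and its omissions pass for absences.

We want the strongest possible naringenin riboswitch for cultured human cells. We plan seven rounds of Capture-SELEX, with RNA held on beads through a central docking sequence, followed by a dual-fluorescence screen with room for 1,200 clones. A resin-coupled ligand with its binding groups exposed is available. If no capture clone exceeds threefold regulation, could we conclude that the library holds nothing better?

We could not, because every candidate must pass one recognition step before being tested. The capture oligonucleotide corresponds to the primers or the short reads. Aptamers that fold the docking sequence into their own structure hybridise poorly and wash away, so the library's ceiling may be underestimated.

Such aptamers can include the strongest regulator in yeast, though the evidence is thin, and in human cells this is only a suspicion. Column selection offers an independent route. Unlike a second PCR, it gives no direct answer, because it rewards binding and leaves switching to be found by screening.

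1. Split the starting library between capture and column selection, keeping the arms separate.
2. Run about ten column rounds, eluting with roughly 500 µM free ligand.
3. Screen about 100 clones per pool, then spend the remaining capacity on late column pools, even if they look inactive.
4. Retest outliers and measure their hybridisation. A strong switch that docks poorly would confirm the suspicion.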